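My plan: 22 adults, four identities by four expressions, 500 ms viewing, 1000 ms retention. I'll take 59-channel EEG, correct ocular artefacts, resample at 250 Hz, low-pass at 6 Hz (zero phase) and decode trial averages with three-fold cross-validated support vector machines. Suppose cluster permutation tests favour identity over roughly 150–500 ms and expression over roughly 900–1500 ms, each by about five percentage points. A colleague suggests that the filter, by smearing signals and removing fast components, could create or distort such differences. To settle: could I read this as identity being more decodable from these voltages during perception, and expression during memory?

Following the signal from cortex to scalp, both labels come from the same trials and electrodes. Ocular correction may remove a little neural activity or leave some gaze signal, which matters for identifying the source, but your claim concerns the corrected voltages. Resampling at 250 Hz loses nothing that would survive the next step.

The 6 Hz filter does discard fast components, and these could carry more information about one attribute than the other. That could change the ranking in a broadband analysis, but your comparison remains valid for slow voltages. Averaging likewise leaves behind activity that isn't phase-locked.

The filter also spreads signals both ways in time, by roughly 100 ms for a typical design. Your windows last 350 and 600 ms and lie 400 ms apart, so smearing would need to be several times larger to carry perceptual information into the late window. Identical filtering is very unlikely to manufacture a sustained reversal. Finally, both classifiers have four classes and 25% chance, so their accuracies are comparable given equal trials per average.

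Yes, you could read it that way: in these low-frequency, phase-locked voltages, identity is more decodable during viewing and expression during retention. Just treat the cluster boundaries as approximate.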